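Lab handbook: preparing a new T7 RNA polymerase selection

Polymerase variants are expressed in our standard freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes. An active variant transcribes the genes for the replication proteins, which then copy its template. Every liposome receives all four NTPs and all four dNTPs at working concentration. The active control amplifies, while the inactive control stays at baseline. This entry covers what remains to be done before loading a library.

Membrane permeability becomes a concern when the selected enzyme makes a freely dissolved small molecule that its neighbors lack. That situation calls for cholesterol and a cross-feeding test. Here, nucleotides are supplied to everyone, and the advantage comes from RNA and proteins, which are too large to cross an intact bilayer. Follow the usual procedure.

1. Keep DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol%, because this membrane already supports the reaction and retains the relevant products.
2. Dilute the DNA so that occupied liposomes mostly hold one template. An inactive gene sharing a compartment with an active one can be copied too.
3. Add DNase outside, so that unencapsulated templates do not contribute to recovery.
4. Run a mock selection with premixed controls to check the whole workflow. From specific qPCR, calculate each amplification as E^(Ct_start − Ct_end), with E the per-cycle factor, and divide active by inactive.
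5. Load the library if enrichment and recovery are adequate. Allow several rounds, because each multiplies the active-to-inactive ratio by roughly that quotient.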